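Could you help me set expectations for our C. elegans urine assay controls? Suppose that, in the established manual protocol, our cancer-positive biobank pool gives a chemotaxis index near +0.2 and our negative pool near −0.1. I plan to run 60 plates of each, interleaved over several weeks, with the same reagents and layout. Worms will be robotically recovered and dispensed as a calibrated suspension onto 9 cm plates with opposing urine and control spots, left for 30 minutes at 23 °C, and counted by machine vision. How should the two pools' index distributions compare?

The main thing the robot could change is how many worms are free to move, and how soon. A healthy adult crawls at roughly 0.1–0.2 mm/s, covering a few centimetres in about five minutes, or somewhat longer on a wandering path. Thirty minutes leaves room for a few minutes of recovery from pipetting, which worms also undergo manually. Halving the separation would require something like half the scored worms to become indifferent to odour, which is unlikely with ordinary liquid handling.

Dispensed liquid matters too, because worms stay trapped until the drop disappears. A few microlitres should clear within minutes, whereas an unblotted 50–100 µL could consume much of the assay. Check release time on the first plates, but nothing you describe suggests an excessive volume. Any such delay would also affect both pools, shrinking their indices towards zero without reversing their order.

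Robotic variability has to be set against the noise already present. With roughly 50–100 scored worms per plate, counting statistics alone give an index standard deviation of about 0.10–0.14. Plate and day effects might raise that to 0.15–0.20. A 20% error in worm number barely changes this because the index is a ratio, and consistent dispensing may remove some operator variation.

I would expect two distinct but overlapping distributions, with the positive pool centred near +0.2 and the negative near −0.1. With 60 plates each, the 0.3 difference would have a standard error of roughly 0.03–0.04, so it should be clear even with modest attenuation, and interleaving protects it against shared drift. Individual plates will be less decisive: roughly 10–15% of positive plates may fall below zero, and 25–30% of negative plates above it. Base your control limits on averages of several plates.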